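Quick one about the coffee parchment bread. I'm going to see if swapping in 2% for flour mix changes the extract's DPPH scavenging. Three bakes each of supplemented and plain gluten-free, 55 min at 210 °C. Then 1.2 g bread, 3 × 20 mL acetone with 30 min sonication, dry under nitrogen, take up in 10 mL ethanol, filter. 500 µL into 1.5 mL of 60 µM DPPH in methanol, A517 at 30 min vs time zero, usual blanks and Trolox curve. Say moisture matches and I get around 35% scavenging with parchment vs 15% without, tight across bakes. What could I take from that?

DPPH only sees what your solvent extracts and what reacts with one artificial radical, so it could overstate protection in the whole loaf. That would matter for a shelf-life or health claim, but you're asking about the extract's scavenging, which is exactly what it measures.

Baking also makes Maillard products that reduce DPPH, and extracts can be coloured. Both breads get the same bake, though, and your blanks cover colour. A 20-point gap is roughly 0.1 absorbance units here, far more than I'd expect from residual tint in a filtered extract. Just make sure the time-zero value represents unreacted DPPH at the same dilution, since fast antioxidants act within seconds.

You could conclude that the 2% substitution raises the DPPH scavenging of the bread's acetone extract, from about 15% to 35% under these conditions. Parchment phenolics surviving the bake are a plausible source, though the assay doesn't identify the compounds. Report it as Trolox equivalents per gram of dry bread using your curve. Each assay represents 60 mg of bread, so I'd expect a gain of roughly 0.15 µmol per gram as weighed.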